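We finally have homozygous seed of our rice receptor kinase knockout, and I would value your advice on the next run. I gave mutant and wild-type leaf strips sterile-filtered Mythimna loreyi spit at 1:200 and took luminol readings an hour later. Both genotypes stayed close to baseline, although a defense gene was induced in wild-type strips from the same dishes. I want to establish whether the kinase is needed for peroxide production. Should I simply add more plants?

More plants will not restore missing light. Even at 1:500, this insect's crude spit interferes with luminol enough to conceal a burst, and the inhibitor passes through sterile filters. Your induced gene suggests that the wild type did perceive the treatment.

1. Dialyze cleared, unheated spit across a 3.5 kDa membrane, for instance overnight with several large changes of cold water. Keep the retained liquid. Heat is an unlikely substitute, and a weaker dose loses elicitor too.
2. Test water, crude spit and retained liquid at working strength without strips, with and without 2 µM peroxide. At five minutes, divide each increase by water's increase. Keep dialyzing if the retained liquid scores well under one.
3. Establish a response in rested wild-type strips at 1:100, corrected for volume gained in the bag.
4. Run both genotypes with water controls, sampling at zero, one, three and five hours. Compare baseline-subtracted concentrations from a standard curve.

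If the knockout responds normally, the kinase could still detect a small elicitor that dialysis removed.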